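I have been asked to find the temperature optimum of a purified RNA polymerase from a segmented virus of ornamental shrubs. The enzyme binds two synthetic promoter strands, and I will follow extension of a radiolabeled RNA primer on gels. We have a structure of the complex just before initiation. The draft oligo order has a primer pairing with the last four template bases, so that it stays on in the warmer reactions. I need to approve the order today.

Those four pairs were chosen for stability, but the protein decides which bases are available. I should first find the template base in the +1 site, where the incoming nucleotide binds, and see whether the next base is tucked away. My starting primer should end opposite the +1 base.

If the template cannot slide, a primer reaching further will sit badly. It might extend weakly with some NTPs and then fail when I supply the one matching +1, probably because that NTP displaces it. I would be measuring poor seating at every temperature.

The evidence is qualitative and from a different enzyme, so I will order both endings and check. Each gets a mix lacking the +1 match, provided extension remains possible, then that mix plus the missing NTP, then all four. If a band disappears when it should lengthen, I will shorten the overlap.

I also want a no-primer lane, although a blank there would not exclude competition, since an NTP can bind without starting a chain. A dinucleotide complementary to the first two template bases will check that the enzyme is active.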